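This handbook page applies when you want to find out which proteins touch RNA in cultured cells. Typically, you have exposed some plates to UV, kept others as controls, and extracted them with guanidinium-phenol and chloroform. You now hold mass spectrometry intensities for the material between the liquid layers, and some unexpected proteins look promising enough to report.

1. Treat hits from separate extractions as provisional. UV increases interphase recovery of uncrosslinked protein, so even large, repeatable enrichment can be background.
2. Repeat with SILAC, combining equal amounts of irradiated and control cells before extraction. Sharing a tube gives both labels the same contamination.
3. Compute each recovered protein's bound fraction as (irradiated − control)/(irradiated + control), because both labels contribute free protein.
4. Immunoblot equal, protease-free aliquots with and without RNase. Attached RNA slows migration, so require a stronger normal-mass band after treatment before claiming binding.
5. Record unchanged bands as unproven, since excess free protein can hide shifts.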